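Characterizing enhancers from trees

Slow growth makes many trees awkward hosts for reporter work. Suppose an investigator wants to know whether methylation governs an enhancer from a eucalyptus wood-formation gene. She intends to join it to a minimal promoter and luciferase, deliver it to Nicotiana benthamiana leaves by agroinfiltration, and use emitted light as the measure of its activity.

The usual approach is to target a methyltransferase to the enhancer and interpret steady light as indifference, but this assumes that the DNA stays unmethylated until a working enzyme modifies it. In these leaves, targeted demethylation can markedly dim a reporter that a methyltransferase does not noticeably brighten. The contrast is known only for a methylation-activated Arabidopsis element, so the initial state of a eucalyptus sequence must be taken as unknown.

A sound design pushes in both directions. For removal, the reporter construct also carries a guide and UBQ1-driven dCas9-TET1cd, whose catalytic domain oxidizes 5-methylcytosine. Guide position can determine whether anything is seen, so the middle and the two ends are targeted individually. Catalytically dead TET1cd shows whether a change requires enzyme activity. The remaining controls are dCas9 alone, a scrambled guide and a methylation-independent element such as LAP1.

The investigator should infiltrate this series beside the methyltransferase series, spray with luciferin and image, scoring the enhancer as methylation-responsive if targeted, active TET1cd shifts its output and the controls do not.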